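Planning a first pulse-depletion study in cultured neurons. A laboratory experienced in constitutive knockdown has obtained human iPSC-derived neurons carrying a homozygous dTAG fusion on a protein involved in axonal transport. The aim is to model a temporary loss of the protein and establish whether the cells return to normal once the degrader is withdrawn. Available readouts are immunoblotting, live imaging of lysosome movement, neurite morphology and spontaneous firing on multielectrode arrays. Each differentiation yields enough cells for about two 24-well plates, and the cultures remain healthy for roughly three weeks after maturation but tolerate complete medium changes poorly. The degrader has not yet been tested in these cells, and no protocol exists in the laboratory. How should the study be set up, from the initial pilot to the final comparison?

I would establish washout first, because dTAG degraders act at low concentrations and can persist in cells, so recovery may be much slower than depletion.

Use the first differentiation for immunoblots:

- On one plate, compare dTAG-13 and dTAGV-1 at 5, 50 and 500 nM for 4 and 24 hours, with matched DMSO at 0.1% or less. Choose the lowest dose giving about 90% loss.
- On the second, pulse at that dose and sample at withdrawal and 1, 3, 7 and 10 days later. Compare serial half changes with two or three gentler-than-usual 80% exchanges, using warm conditioned medium saved from untreated cultures. Include washed vehicle wells to reveal handling damage.

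Five half changes still leave 3% of the drug, which may be active. To check, put the final medium on untreated tagged neurons and blot the next day. If degradation persists, try a lower dose, the other degrader or excess competing FKBP12 F36V ligand, with its own control. If the medium is inactive but protein stays low, suspect retained drug or slow resynthesis and allow longer.

Use the second differentiation to find the shortest pulse that clearly impairs lysosome movement, starting with 6, 24 and 48 hours. Compare untreated tagged and parental neurons too, since the tag itself may affect transport.

For the final study, compare vehicle, pulse with washout and continuous degrader, all with identical medium changes. Add parental cells with and without degrader. Start early in the healthy window, once firing is stable, and measure at baseline, the end of the pulse, and about 3, 7 and 14 days later. Follow the same wells for imaging and firing, recording before feeds, and lyse sister wells for blots. Cell numbers will probably require separate array runs.

Keep following firing and morphology even if they look normal at withdrawal, since they could decline later while the protein is still low. The continuous arm will show whether they are slow to respond in your cells.

Use at least three independent differentiations as replicates, with transport as the primary outcome. Define recovery beforehand as a margin around age-matched vehicle values, and expect function to lag behind protein.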